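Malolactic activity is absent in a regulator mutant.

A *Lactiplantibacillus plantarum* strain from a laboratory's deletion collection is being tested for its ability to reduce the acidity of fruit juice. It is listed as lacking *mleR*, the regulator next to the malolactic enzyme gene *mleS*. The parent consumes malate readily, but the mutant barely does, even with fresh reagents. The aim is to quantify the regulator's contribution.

Check the deletion's endpoints first. A deletion that clips *mleS* or its promoter can abolish activity by itself, so comparison with the parent would reveal nothing about regulation.

Position the construction primers' homology arms on the parent sequence, and examine everything between them using current annotations for both strands. Sequence the junctions if the primers are unknown. If *mleS* or its control region has lost DNA, remake the deletion well inside *mleR*, confirm it by sequencing and remeasure malate consumption. Removing the resistance marker will not fix the original strain.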